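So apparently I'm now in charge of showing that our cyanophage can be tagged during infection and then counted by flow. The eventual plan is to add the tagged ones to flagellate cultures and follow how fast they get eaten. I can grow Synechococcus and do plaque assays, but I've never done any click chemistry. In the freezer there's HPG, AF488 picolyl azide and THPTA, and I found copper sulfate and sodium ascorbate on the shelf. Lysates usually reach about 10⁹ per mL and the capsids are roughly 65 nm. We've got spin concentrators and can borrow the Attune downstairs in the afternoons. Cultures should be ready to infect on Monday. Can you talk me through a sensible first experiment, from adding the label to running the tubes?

Aim first to see tagging by microscopy, because 65 nm phage may be too dim for the Attune even when labeling works.

On Monday, set up three 30 mL exponential cultures: phage plus HPG, phage alone and HPG alone. Infect at about three phage per cell, adding 50 µM HPG at the same time. HPG can stress Synechococcus, so try a 10 µM infection too. After lysis, pellet debris, filter at 0.2 µm and titer. Wash each filtrate three times with PBS plus 5 mM magnesium sulfate in 100 kDa concentrators, ending near 200 µL.

Borrow aminoguanidine to protect the proteins, and bubble solutions with argon to keep the copper active. Using final concentrations, add 0.1 µM picolyl azide, then 0.5 mM copper sulfate premixed with 2.5 mM THPTA, 25 mM aminoguanidine, and finally 25 mM freshly dissolved ascorbate. Start early and leave capped with little headspace in the dark for six hours at room temperature, then wash four times. A long, oxygen-free reaction with dilute dye can brighten virions and lower background. Your phage and dye may not need that long, so stop half of each at 30 minutes to compare. Click some HPG-fed cells to confirm the chemistry.

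Look for dots specific to phage plus HPG on 0.02 µm Anodiscs. On the Attune, threshold on BL1 at the lowest flow rate, running filtered buffer, controls, then tenfold sample dilutions. Count total phage with SYBR in separate, unclicked aliquots, since it shares AF488's channel. If only the microscope sees them, count there or find a small-particle cytometer.

Titer both halves before planning the grazing work, as copper can inactivate phage that still fluoresce.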